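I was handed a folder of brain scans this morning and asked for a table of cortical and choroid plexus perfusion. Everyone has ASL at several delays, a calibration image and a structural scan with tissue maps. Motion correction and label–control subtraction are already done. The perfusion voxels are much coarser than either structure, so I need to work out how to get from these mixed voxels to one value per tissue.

Above all, I need a cerebrospinal fluid (CSF) column in the partial volume regression. It is tempting to treat fluid as silent, but labeled water crosses into it and decays slowly. With only gray and white matter columns, that signal mostly lands in gray matter, leaving my cortex about a tenth too high and my plexus nearly a third too high.

So, after fitting and subtracting the arterial component, I'll take each 5×5 patch and build a 25-by-3 matrix P of gray, white and CSF fractions. I'll solve ΔM = P·m by least squares at every delay, then fit the Buxton model to the gray coefficients. I must check that the plexus is classed as gray, and include neighboring fluid in its region.

Could the CSF coefficient give me blood–CSF exchange too? No, because arteries cross those spaces and subtraction leaves some of their signal behind. An early peak that fades quickly would give them away.

Only simulations support the accuracy gain, so I'll also run without CSF and see whether the differences follow the sulci and ventricles.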